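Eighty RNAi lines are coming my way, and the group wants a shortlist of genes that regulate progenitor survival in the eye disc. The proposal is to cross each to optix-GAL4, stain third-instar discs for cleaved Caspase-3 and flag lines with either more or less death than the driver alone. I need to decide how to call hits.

Hits with less death are the problem. Caspase-3 can leave controls almost empty even though cells are dying, and I can't detect a drop from nothing. Strong killers would still light up, making the screen look healthy.

Cleaved Dcp-1 may give me a usable baseline, a strip of cells just anterior to the furrow. I can't bank on it, because the antibody comparison is informal and normal discs stain differently from lab to lab.

So I'll pilot Dcp-1 (1:200) and Caspase-3 (1:500) on separate discs from three groups: driver-only, induced death, and optix-GAL4 with reaper/hid/grim RNAi. My score will be the positive fraction of the anterior region in maximum projections, with unchanged imaging and one visually checked threshold. It should rise with induction and fall almost to zero with the triple knockdown.

If Dcp-1 passes both tests, I'll screen with it in both directions. If both baselines stay blank, I'll call only increases and try TUNEL before promising any genes whose knockdown reduces death.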